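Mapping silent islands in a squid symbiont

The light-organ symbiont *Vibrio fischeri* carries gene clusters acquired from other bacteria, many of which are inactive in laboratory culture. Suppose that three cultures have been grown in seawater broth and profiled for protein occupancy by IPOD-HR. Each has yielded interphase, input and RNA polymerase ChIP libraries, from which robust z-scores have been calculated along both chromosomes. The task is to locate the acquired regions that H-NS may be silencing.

The usual approach calls only high-scoring domains, but silencer-bound DNA can be depleted from the interphase. In *V. cholerae*, AT-rich H-NS regions often score negative, while positive domains are GC-richer and enriched for metabolic genes. Therefore, call domains, multiply the scores by −1, recompute the thresholds and call again. Keep negative domains only if IPOD versus input shows depletion before polymerase subtraction, which can itself create troughs. Require low transcription, then compare each class with the remaining genome for AT content and mobile elements. Assignment to H-NS remains provisional without binding or deletion data.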